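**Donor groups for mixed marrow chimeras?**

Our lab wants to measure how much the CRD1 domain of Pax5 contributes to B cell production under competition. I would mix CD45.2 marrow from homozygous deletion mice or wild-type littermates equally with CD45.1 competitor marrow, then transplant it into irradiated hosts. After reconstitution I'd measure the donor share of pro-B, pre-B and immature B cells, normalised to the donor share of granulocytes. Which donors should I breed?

**Accepted answer:** Breed donors with the deletion over a null (Δ/−) as well as homozygotes (Δ/Δ). Homozygous CRD1 deletions raise Pax5 about two- to threefold in mouse pro-B cells, and normalising for engraftment does nothing about that. In Δ/− mice the protein is nearer normal and the developmental defect is worse. Homozygous donors alone may therefore understate the domain's role, even if they compete poorly.

1. Obtain a Pax5 null line on the CD45.2 background. Cross Δ/+ with +/−, which gives one quarter each of Δ/−, +/−, Δ/+ and +/+. Intercross Δ/+ for Δ/Δ.
2. Take Δ/−, Δ/Δ, +/− and +/+ mice at 3–5 weeks and count their marrow pro-B, pre-B and immature B cells side by side as a baseline.
3. Transplant all four genotypes in parallel, using the same competitor pool and mixing ratio.
4. Identify pro-B cells without CD19. The severest mutants largely lack it, so a CD19 gate would discard cells you need to count.
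5. Stain the chimeras for intracellular Pax5 with an antibody against amino acids 154–284, which the mutant retains. In stage-matched donor cells, calculate the relative level as (sample fluorescence − background) / (+/+ fluorescence − background), taking background from non-expressing cells.
6. Calculate your normalised donor share at each stage for all four groups.

The likeliest reason that homozygotes do better is that extra weakened protein partly compensates, although the stain cannot prove this. Δ/− may also overstate the defect, as one copy might provide too little when Pax5 first switches on, even if surviving cells later contain enough. The +/− donors show the cost of losing one normal copy, but cannot exclude a one-copy effect on a weakened allele.

Publish both mutant doses with their protein levels. Rely on findings common to both, and describe anything that differs as dose-dependent.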